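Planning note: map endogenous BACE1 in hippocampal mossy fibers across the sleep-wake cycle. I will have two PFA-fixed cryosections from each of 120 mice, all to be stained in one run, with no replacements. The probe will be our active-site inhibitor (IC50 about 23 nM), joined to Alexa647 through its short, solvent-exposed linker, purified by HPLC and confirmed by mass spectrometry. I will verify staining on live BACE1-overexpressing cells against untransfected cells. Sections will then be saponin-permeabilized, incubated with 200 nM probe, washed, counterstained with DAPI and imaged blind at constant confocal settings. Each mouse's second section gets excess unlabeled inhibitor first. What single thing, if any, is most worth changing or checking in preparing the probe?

My sections are irreplaceable and go through together, so I need to find any failure that my checks would miss. HPLC and mass spectrometry cover identity, free dye and leftover inhibitor. The competition sections will reveal nonspecific binding, though only after the tissue is spent.

Could the dye spoil binding? A solvent-exposed attachment point is the right choice, but Alexa647 is bulky and charged, and the linker is short. If the conjugate keeps the parent's potency, and I treat 23 nM as a rough dissociation constant, 200 nM gives about 90% occupancy. A tenfold loss gives just under half, probably with faster loss during washing. Overexpressing cells could still look bright with that weakened probe. An enzyme assay would measure the loss, but only for native enzyme in assay buffer.

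That exposes the larger gap. An active-site ligand needs a folded, accessible pocket, and my validation uses living cells while my experiment uses crosslinked tissue. PFA could modify the pocket or restrict the flap over it. Live cells can also accumulate probe in acidic endosomes, where binding may be stronger than in a neutral staining buffer. Mossy fibers are rich in BACE1 and saponin should help access, but neither rescues a damaged site. Some ligand sites survive fixation, and I can't tell whether this one does. The probe could therefore pass every planned check and leave me with 240 sections lacking specific signal.

The one change I'll make is to qualify the finished conjugate on hippocampal sections from a spare mouse, fixed, stored, stained and washed exactly like the cohort, with and without excess inhibitor. That tests affinity, fixation and retention together at endogenous abundance. I'll commit the study sections only once I see clear mossy fiber labeling that the competitor removes.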